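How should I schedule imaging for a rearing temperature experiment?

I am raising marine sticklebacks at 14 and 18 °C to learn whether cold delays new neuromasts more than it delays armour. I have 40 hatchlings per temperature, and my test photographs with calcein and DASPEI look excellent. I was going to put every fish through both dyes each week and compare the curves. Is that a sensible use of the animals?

Best answer: Giving everyone both dyes weekly is the natural choice, but repeated DASPEI is reported to label stickleback neuromasts unreliably. Missed organs would seem to arise late. If your cold fish develop more slowly, they will have had more exposures by any given stage, so staining failure could mimic a temperature effect. Allow each fish one DASPEI exposure.

1. At each temperature, reserve eight fish for plate histories and house them individually from one week after hatching.
2. Give these eight only calcein, at 0.2% for 10 minutes weekly. Wash twice and image under light anaesthesia. This works for about two months.
3. From the other 32, take about four new fish weekly. Let the tracked fish guide the spacing so that you cover everything from 6–7 mm hatchlings to full plating.
4. Stain each sampled fish with calcein, then one or two days later with 0.025% DASPEI for 15 minutes. Rinse, image and retire it. FITC and Texas Red filters on a compound microscope can serve for this pair, but test your optics.
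5. Score every segment for a plate, including any calcified sliver, and for neuromasts that are absent, only on the midline, or off it. Take the midline from the plate ridge or neighbouring neuromasts, since it runs above the horizontal myoseptum near the pectoral fin.
6. Record length, but rank fish by plate count, because size at plate onset varies. Tabulate plates against neuromast pattern for each temperature.

The neuromast sequence will be inferred across fish and cannot show that plates cause it. Also, the DASPEI warning is unquantified and other labs' results are mixed, so it may not apply to your stock. Check by restaining spare fish over the full schedule and comparing them with stage-matched siblings receiving their first dose.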